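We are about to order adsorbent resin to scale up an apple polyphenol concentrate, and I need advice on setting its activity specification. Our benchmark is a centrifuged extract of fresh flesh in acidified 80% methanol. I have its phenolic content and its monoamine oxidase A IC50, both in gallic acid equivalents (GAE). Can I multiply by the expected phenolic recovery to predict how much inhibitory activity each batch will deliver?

Establish what carries the activity before ordering. Your benchmark probably contains thaumatin-like protein, and that fraction inhibits monoamine oxidase A too. The resin may recover protein and phenolics very differently, so GAE recovery need not predict activity.

Run a reducing 15% SDS gel with extract representing 20–35 mg of flesh and a sample buffer control. Look for Coomassie staining around 33 kDa. If it appears, fractionate by non-denaturing gel filtration. Save the early protein peak and collect well beyond one column volume, since phenolics lag. Elute the most tightly held material with 1 mL of 1 M NaOH and neutralise it at once.

Recheck the phenolic pools by gel and Folin–Ciocalteu, then assay them, the protein and the starting extract with buffer-matched blanks. Try your resin at bench scale too, verifying both protein removal and phenolic recovery, and set the specification from that eluate's measured potency.

Do not just subtract a protein allowance, because separated phenolics can be more potent per GAE than crude extract. The evidence rests on one cultivar, so use your actual feedstock.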